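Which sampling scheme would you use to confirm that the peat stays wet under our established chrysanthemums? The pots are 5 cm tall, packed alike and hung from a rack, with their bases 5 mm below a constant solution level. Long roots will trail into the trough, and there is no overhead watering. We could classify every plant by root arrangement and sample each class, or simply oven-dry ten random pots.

Strands trailing from a porous body into liquid can decide how wet it gets, because they form a wick when they lie together. With peat hanging 1–2 cm clear of the solution, three clinging roots can keep one pot above 70% water by volume while an unconnected neighbour dries. Classifying is worthwhile there.

For roots to make that difference, though, there must be an air gap to bridge. Your bases are submerged, so every pot draws solution directly, however its roots hang. Take the ten random pots. Divide the grams lost on oven drying by pot volume in cubic centimetres, multiply by 100, and report the mean and spread.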